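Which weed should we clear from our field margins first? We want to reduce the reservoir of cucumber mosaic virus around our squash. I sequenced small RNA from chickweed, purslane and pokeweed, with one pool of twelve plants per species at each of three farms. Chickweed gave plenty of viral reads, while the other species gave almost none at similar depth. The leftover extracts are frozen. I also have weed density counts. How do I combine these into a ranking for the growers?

**Best answer:** Multiply each weed's density by its fraction infected. You still need to measure that fraction, and it could reverse your ranking.

Viral small RNA yield reflects the plant's silencing activity as well as the amount of virus. All twelve pokeweeds could be infected and still give a deep library that looks empty. Chickweed's signal cannot tell you what one infected pokeweed would produce.

1. Run RT-PCR on all nine pools, using primers checked against your contigs and both positive and negative controls.
2. Sequence the products, since host sequences can give convincing bands. Re-extract unexpected positives.
3. Wherever a pool amplifies, test its twelve frozen extracts separately, however few reads it gave.
4. Divide positives by plants tested, calculate a binomial interval, and multiply the estimate and its limits by density.

Expect wide intervals, so treat close rankings as unresolved. How often sequencing misses infection in these weeds is poorly known, but step 1 checks that for your samples. Risk to the squash will also depend on aphid transmission.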